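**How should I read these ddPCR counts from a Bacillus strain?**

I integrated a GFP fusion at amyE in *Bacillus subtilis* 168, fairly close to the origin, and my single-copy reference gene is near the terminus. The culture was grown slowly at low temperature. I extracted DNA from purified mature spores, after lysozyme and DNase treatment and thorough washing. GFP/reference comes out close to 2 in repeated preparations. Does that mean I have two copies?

**Best answer:** Yes, that supports two copies. An origin-proximal gene reads high against a terminus gene when the DNA comes from partly replicated chromosomes, which can happen even during very slow growth. However, you extracted from clean, mature *B. subtilis* spores. Their chromosomes are fully replicated, so position adds nothing and your reference is suitable.

Keep the standard calculation, using −ln(negative droplets/total droplets) for each channel and dividing GFP by reference. Then test for vector backbone and sequence across amyE to distinguish a tandem integration from a second insertion elsewhere.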